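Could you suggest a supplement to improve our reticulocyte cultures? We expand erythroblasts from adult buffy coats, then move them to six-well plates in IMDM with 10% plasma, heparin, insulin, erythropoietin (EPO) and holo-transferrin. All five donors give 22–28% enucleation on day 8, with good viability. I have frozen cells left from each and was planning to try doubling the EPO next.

Change the basal medium first. IMDM's nutrient and salt levels differ from those in blood and can limit enucleation even with 10% plasma. Human plasma-like medium (HPLM) can roughly double day 8 enucleation while giving more cells.

Split at least three donors between IMDM and HPLM at equal density. Give both 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO, which are sufficient supplements in HPLM. Feed on days 3 and 6. On day 8, choose the base with the higher yield: viable count × enucleated fraction ÷ cells seeded.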